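Every bacterium is dead and the protein yield looks normal, so surely the extraction worked. Yet *Staphylococcus aureus* briefly treated with trifluoroacetic acid gives far fewer identified peptides than mechanically broken cells, possibly because its wall is only partly opened. Reassuring checks can pass without testing whether a method reaches everything it should.

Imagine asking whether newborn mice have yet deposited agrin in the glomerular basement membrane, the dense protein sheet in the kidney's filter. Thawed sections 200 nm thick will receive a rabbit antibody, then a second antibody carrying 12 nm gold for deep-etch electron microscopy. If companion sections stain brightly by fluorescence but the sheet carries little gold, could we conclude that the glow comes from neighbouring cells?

Once again, the reassurance comes from a different test. Fluorescence, like protein yield, shows that something worked, but it cannot show that a much bulkier probe enters the sheet. Gold secondaries can barely label agrin that is certainly there, probably because the matrix keeps them out. If newborn matrix does likewise, we would assign the protein to the wrong place.

Microscopists must leave their barrier standing, so they should plan three layers: the rabbit primary, an unconjugated goat anti-rabbit bridge, and gold anti-goat. Try the bridge for two to three hours, wash, and apply the gold at about 1:15 for two hours, avoiding goat serum throughout. Before deciding where agrin lies, compare counts with two-layer sections and with controls lacking the primary or the bridge.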